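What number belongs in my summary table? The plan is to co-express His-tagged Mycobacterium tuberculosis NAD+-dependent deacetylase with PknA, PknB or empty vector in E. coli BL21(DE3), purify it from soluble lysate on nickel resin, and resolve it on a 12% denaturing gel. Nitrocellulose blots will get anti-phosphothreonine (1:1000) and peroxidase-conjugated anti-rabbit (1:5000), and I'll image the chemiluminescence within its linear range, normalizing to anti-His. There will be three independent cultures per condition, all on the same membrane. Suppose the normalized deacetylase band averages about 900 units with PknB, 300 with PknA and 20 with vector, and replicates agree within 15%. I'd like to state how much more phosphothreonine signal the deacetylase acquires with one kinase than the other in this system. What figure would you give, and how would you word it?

Picture one deacetylase molecule leaving the ribosome in E. coli. It spends the induction period alongside PknA, PknB or neither, and may pick up phosphate on its threonines. We then lyse the cell, capture the protein on nickel and denature it. Phosphothreonine is chemically stable through these steps, and cold, matched handling limits phosphatase action, so the blot should reflect what happened in the cell.

Could our molecule light up without either kinase? The host might phosphorylate it, or the antibody might bind the unmodified protein. But the molecule in the vector culture meets the same host enzymes and the same antibody, and it gives only 20 units. That is about 7% of the PknA signal and 2% of the PknB signal. Background would have to be several times larger to move the ratio much, so we can subtract it and move on.

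Our molecule might also meet more active PknB than PknA, or be modified at sites that the antibody recognizes unequally. Either could contribute substantially, which would matter if we claimed intrinsic kinase preference or phosphates per molecule. We are only claiming signal acquired in this system, and those influences are part of that quantity. Anti-His normalization handles deacetylase loading, while one membrane imaged in its linear range makes the bands comparable.

So we write (900 − 20)/(300 − 20) = 880/280, or about 3.1. The uncorrected ratio is 3.0, and replicate variation of 15% is small beside that gap.

The table entry should be "about threefold, PknB over PknA." We can word it as follows: "When co-expressed in E. coli, the deacetylase acquired approximately threefold more anti-phosphothreonine signal with PknB than with PknA, after normalization to anti-His and subtraction of the vector background (three independent cultures per condition)."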